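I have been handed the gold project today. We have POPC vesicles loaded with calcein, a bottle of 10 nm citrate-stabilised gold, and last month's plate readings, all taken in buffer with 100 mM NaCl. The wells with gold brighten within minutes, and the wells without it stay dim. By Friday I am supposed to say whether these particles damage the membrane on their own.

A quick yes would blame the gold for something that may need gold and salt together. My dim wells only show that NaCl alone is harmless. In low salt, such particles can bind and bend these membranes while releasing almost nothing.

So I need the same vesicles in sucrose and in NaCl, each with and without gold. I will keep buffer, pH and dose identical, and match both media to the internal osmolarity. If gold releases dye only in NaCl, I will write "salt-dependent leakage". If it does so in both, added salt is unnecessary.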